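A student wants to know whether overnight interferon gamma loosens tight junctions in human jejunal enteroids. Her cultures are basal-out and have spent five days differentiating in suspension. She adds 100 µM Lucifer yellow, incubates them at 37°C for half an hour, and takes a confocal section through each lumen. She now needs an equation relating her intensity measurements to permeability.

The apical membranes here face a closed lumen, so efflux pumps, probably BCRP, can deliver dye into it. Let J be the pumping rate, V the luminal volume, k the junctional leak coefficient, and C and B the lumen and bath concentrations. Then:

V dC/dt = J − k(C − B).

With intensity proportional to concentration, the steady lumen-to-bath ratio is:

R = 1 + J/(kB).

Tighter junctions therefore give brighter lumens. A diffusion-only fit omits J and can reverse her conclusion.

Because brightness also depends on pumping, she should load to a plateau and measure retention, R(t)/R(0), over 90 minutes with calcium present. Thirty minutes in EDTA exceeding the divalent cations then increases k, driving R toward one. Intact enteroids load, hold and release, with the cutoff drawn between untreated and EDTA controls. Those that never load remain unresolved.

Washing out the bath eventually removes J, leaving C(t)/C(0) ≈ exp(−kt/V) and exposing leaks that pumping had offset.

Evidence for accumulation is sparse and inconsistent across laboratories, so she should first confirm that her controls exceed bath intensity.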